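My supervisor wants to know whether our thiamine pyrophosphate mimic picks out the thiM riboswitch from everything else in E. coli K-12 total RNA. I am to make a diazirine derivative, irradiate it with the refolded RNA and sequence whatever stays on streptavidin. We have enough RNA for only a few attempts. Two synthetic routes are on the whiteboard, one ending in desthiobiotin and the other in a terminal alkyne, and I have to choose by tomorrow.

Crosslinking records weak, incidental contacts along with specific binding, and desthiobiotin or its linker seems to contribute such contacts. They could drown out thiM in the libraries even if free mimic competes convincingly. I am choosing the alkyne route and will click desthiobiotin azide on once irradiation is over. About half my material will go, but selectivity matters more than yield here. My sequencing reference will be the same diazirine-alkyne scaffold minus the mimic. Since this has little testing across ligands, I will verify beforehand that thiM recovery exceeds that of two housekeeping RNAs.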